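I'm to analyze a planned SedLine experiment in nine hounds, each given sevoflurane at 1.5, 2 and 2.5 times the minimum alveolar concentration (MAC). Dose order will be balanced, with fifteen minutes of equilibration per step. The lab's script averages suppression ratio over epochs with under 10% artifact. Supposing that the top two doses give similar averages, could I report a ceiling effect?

Reviewers will ask about drift over a long anesthetic, but the balanced order covers that.

The harder issue is that admission to my average may depend on the value being averaged. Where a stronger effect means a fainter signal, a quality screen can remove the strongest responses and leave survivors that all look alike.

At 2.5 MAC, then, the script might keep only each hound's most active stretches. Suppression would be understated, and I'd be reporting a ceiling that we had made ourselves.

SedLine does sometimes flag heavy suppression in motionless dogs, though the idea that noise causes this is untested. With deep sevoflurane, artifact can average around half, far above awake values. Oddly, at peak suppression it averages below awake values with isoflurane and propofol, and low artifact can accompany an almost wholly suppressed trace, so I can't use it as a depth scale either.

Before claiming a plateau, I'll read the rejected raw EEG alongside suppression ratio and muscle activity, restoring flat stretches with quiet muscles and good impedance. I'll calculate 100 × suppressed time / total time for each dog and dose, tabulate the losses, and see whether the plateau remains without exclusion.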